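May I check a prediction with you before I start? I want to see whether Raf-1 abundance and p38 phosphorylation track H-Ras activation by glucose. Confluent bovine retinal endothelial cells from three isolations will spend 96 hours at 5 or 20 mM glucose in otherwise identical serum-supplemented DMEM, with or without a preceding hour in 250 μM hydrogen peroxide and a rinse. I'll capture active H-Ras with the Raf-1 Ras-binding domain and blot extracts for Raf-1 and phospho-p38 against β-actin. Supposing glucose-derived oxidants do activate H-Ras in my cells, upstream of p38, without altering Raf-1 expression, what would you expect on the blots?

I'll start with whether the pull-down transfers to these cells, since it is most familiar from human and rodent lines. It needs GTP-loaded Ras to bind the Raf-1 domain and to keep its GTP during a quick, cold lysis with magnesium. The Ras effector region is highly conserved, so bovine protein should bind normally. The bait also captures K-Ras and N-Ras, but detection with an H-Ras-specific antibody deals with that. Raf-1 is being measured in extracts, so the bait won't confuse its abundance.

Next I wonder about osmolarity, because p38 responds to cell shrinkage. The extra glucose adds 15 mOsm/L, roughly 5% of the medium's total, whereas strong osmotic activation usually takes something like 100 mOsm/L or more. These cells also take up glucose and have four days to adjust their volume. I doubt so small a step could account for a clear, sustained signal. A dish with 5 mM glucose plus 15 mM mannitol would document that, but it doesn't alter my prediction.

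My other question is how much of the peroxide response survives for 96 hours. The rinse removes the oxidant, and Ras loading and p38 phosphorylation can reverse within minutes to hours. A late signal would therefore depend on continuing oxidant production, for instance from damaged mitochondria. That makes the size of the peroxide effect less certain, while leaving the glucose comparison intact.

On your supposition, I expect more H-Ras in the pull-down and more phospho-p38 relative to β-actin at 20 mM than at 5 mM glucose, with Raf-1 essentially constant across all four conditions. Peroxide pretreatment should push the same two signals upward to the extent that its effect persists, without necessarily adding to high glucose. So phospho-p38 should track H-Ras activation and Raf-1 abundance should not, because Ras activates Raf-1 by recruiting existing protein to the membrane.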